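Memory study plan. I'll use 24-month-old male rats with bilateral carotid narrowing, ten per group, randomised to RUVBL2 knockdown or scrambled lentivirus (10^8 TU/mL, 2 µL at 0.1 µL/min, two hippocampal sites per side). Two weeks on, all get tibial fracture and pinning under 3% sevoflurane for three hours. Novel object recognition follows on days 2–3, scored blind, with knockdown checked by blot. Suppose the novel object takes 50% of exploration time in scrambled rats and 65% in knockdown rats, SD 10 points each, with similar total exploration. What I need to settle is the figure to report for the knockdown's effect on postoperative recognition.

Report that RUVBL2 knockdown increased postoperative novel object preference by 15 percentage points relative to scrambled control (65% versus 50%), with a 95% confidence interval of about 6 to 24 points.

With ten rats per group and an SD of 10, the standard error of the difference is 4.5 points. This gives t = 3.35 on 18 degrees of freedom, p of about 0.004, and a standardised effect of 1.5. Expressed as a discrimination index, the result is 0.30 versus zero. Scrambled rats perform at chance, while knockdown rats show a clear preference for the novel object.

Could hippocampal injury or inflammation from the injections account for this? Needle tracks and lentivirus can affect memory, particularly in old rats with reduced cerebral blood flow. To create the difference, though, they would have to affect one group more than the other. Both groups receive the same vector dose, volume, infusion rate and number of injections, with the same two weeks to recover. Any such damage is shared, so the scrambled comparison already accounts for it and no correction is needed.

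Carotid narrowing, fracture and anaesthesia are also common to both groups. Randomisation and blind scoring protect the comparison, and similar total exploration argues against a difference in mobility or motivation. With knockdown confirmed on the blot, 15 percentage points stands as its estimated effect on postoperative recognition in this model.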